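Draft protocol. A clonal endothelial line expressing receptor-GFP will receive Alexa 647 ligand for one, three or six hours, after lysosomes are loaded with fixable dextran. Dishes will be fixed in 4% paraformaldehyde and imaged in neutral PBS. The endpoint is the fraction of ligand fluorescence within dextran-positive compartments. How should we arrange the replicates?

Comments. Replication cannot repair a biased readout, and this one comes from inside a closed compartment. A bathing solution may never reach such a space, leaving a pH-sensitive label dark. Indeed, lysosomal GFP can remain invisible after fixation until cells are permeabilized, possibly because acidity lingers. That would matter if you were asking where the receptor goes.

Your endpoint, however, is calculated from Alexa 647, which stays bright in acid. GFP selects neither the cells nor the compartments, so hidden GFP cannot change the answer. Keep the preparation as drafted.

1. Run all three times, with a no-ligand dish, on at least three separate days.
2. Fix for 15 minutes and image with identical settings.
3. Subtract background and calculate each cell's lysosomal fraction of ligand.
4. Average within dishes, treating each day as one replicate.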